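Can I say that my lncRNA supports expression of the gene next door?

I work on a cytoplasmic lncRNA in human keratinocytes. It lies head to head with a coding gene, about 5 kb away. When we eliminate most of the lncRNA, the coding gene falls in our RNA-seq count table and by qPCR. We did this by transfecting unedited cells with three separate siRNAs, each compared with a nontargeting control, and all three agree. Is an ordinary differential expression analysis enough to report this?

Best answer: Yes. A neighbor's change needs extra scrutiny when the locus has been deleted, because removing DNA can remove termination signals on either strand. Surviving promoters may then send transcripts into adjacent genes, even divergent ones, and you would need to inspect stranded coverage across the interval in both genotypes.

You used siRNAs in unedited cells, so every termination signal is still in place. Run your usual analysis with biological replicates, show each siRNA separately, and report that depleting the lncRNA lowers the neighbor's expression.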